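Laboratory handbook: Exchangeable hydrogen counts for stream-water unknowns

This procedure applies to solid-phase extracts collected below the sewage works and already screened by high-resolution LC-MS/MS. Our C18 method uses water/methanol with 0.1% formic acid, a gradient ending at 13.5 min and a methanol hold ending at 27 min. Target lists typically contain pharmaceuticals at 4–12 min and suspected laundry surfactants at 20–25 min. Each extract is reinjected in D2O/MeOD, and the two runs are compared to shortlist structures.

1. Mark targets as gradient or hold peaks, and flag those with polar heads and long apolar tails. Flagged hold peaks can advance by up to about ten minutes in deuterated eluents, so copied retention times may miss them.
2. Acquire and match every hold target from 11.5 min until after its normal time. This is the critical setting, because it covers both shifted and unmoved compounds.
3. Inspect 13.5–16.5 min first, because displaced surfactants bunch there as sharper peaks. Search earlier full scans before prolonging a run.
4. Allow gradient targets ±0.4 min initially, since they usually shift little.
5. List precursors explicitly, as signals roughly halve. For n exchangeable hydrogens, add (n+1) × 1.00628 for [M+D]⁺ or (n−1) × 1.00628 for [M−D]⁻.
6. Run standards, including late surfactants, in both eluents before narrowing windows, because the shift is known from only one column type.
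7. Confirm pairs by accurate mass, fragments and consistent homologue movement, since wide windows admit more false matches.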